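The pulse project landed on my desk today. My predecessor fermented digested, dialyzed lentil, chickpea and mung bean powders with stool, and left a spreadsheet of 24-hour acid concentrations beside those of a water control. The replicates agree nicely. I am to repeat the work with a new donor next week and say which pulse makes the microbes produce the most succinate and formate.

What was in those bottles to begin with? Dialysis can leave acids in a digest, so a value above the water control might even conceal a decline. Replicates would all share that error. This is not well characterized, so I must check each pulse myself.

Next week I will collect and freeze cell-free supernatant from every bottle directly after adding stool. My comparison for each acid will be (pulse final − pulse initial) − (control final − control initial). By itself, the old spreadsheet cannot rank the pulses by production.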